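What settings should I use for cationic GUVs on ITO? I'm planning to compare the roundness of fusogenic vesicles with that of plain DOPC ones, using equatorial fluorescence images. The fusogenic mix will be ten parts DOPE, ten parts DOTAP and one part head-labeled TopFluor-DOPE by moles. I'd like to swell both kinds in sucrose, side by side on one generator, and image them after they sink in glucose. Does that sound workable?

The outlines you'll measure come from film that has swollen into sucrose-filled vesicles heavy enough to sink through glucose. Your DOPC film will do that on the bench, but your fusogenic film won't. Even with plasma-cleaned slides and a stronger, faster field, you'd get only the odd multivesicular object, and it wouldn't sediment.

Run the two separately. Leave DOPC on its normal protocol, and hold the fusogenic chamber at 3 ± 1 °C, which is the change that gets GUVs to form. Use nitrogen-plasma-cleaned ITO and 150 mM sucrose, set the frequency and amplitude higher than for DOPC, and swell for three hours.

Afterward, pipette the vesicles into osmotically matched glucose on avidin-coated glass and wait 30 minutes at 20 °C. You can image both kinds at room temperature. The fusogenic ones will show bright ring-shaped domains and no visible undulations, so don't reject them for that.

If you come up short of vesicles, keep the temperature and duration fixed and go up in amplitude on each new run until you have enough.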